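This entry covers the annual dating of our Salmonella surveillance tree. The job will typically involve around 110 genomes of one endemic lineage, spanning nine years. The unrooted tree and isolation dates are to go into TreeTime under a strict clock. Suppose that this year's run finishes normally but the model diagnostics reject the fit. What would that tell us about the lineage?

1. Withhold judgment on the clock. Because it misplaces roots, TreeTime fails roughly 20-40% of simulated strict-clock, constant-population trees, though our rate may differ.
2. Root and date with BactDating, treedater or LSD, which fail about 5% or fewer of those trees.
3. Rerun TreeTime with that root fixed and other settings unchanged, to isolate rooting.
4. Compare key dates, posterior predictive checks and pseudo-posterior residual checks, since fit can change while dates barely move.
5. If both TreeTime runs fail, investigate the root, clock, recombination, population structure and temporal signal. If only the original fails, rooting is the likely problem, so report step 2's analysis once it passes both checks.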